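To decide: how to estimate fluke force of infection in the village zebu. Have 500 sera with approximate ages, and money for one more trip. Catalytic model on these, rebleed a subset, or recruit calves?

I'll fit the catalytic model now, since it costs nothing, and spend the trip rebleeding. New calves would need at least two visits.

I'll exclude animals under six months because of maternal antibody, use broad age bands, and allow for test accuracy and herd clustering. I should compare fits with and without seroreversion, since ignoring antibody loss biases the estimate downwards. If prevalence plateaus early, the young animals will carry nearly all the information.

Then I'll rebleed about 100 seronegatives, mostly young, twelve months after the first bleed to cover every season, plus 30 positives to check reversion, recording any treatments.

First I need to phone ahead and confirm that individuals can be traced. If they can't, I'll take a fresh sample of carefully aged animals between six and 24 months.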